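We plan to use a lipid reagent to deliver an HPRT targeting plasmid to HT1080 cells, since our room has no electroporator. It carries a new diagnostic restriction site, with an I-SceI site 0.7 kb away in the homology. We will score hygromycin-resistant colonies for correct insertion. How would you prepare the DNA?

Most people would linearize it first. With electroporation at this locus in these cells, that sacrifices about two thirds of the colonies and most or all targeted clones, compared with supplying I-SceI alongside circular donor. The advantage is unproven for lipids, but start there. Mix intact donor and nuclear-localized I-SceI plasmid at about 10:13 by mass, scaled to your reagent's capacity. Keep your spacing, since nearby edits often vanish. Collect thousands of colonies, check targeting by PCR at both junctions, and keep clones whose sequence confirms the new site.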